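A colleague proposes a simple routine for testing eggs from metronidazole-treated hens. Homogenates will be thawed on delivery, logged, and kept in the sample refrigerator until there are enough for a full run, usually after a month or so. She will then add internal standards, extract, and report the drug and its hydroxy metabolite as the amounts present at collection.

The month of refrigeration needs to go. It typically removes more than half the metronidazole and about three quarters of the metabolite, and it can erase low residues entirely. Her internal standards enter after the loss and cannot correct it. For anything already chilled for weeks, a positive is only a minimum and a negative settles nothing. Both compounds do keep for a month at −20 °C, so she should put homogenates straight into the freezer and analyse them within a month of collection, even if the run is only partly full.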